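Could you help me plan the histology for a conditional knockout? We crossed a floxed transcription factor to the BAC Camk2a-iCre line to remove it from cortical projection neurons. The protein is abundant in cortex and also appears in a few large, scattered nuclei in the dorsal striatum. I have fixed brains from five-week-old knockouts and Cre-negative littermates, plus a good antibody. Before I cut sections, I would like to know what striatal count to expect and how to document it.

Plan for a large striatal loss. Those large nuclei may belong to cholinergic interneurons, and despite its reputation as a projection neuron driver, this line recombines in roughly 80% of them. Even brief Cre expression deletes a gene permanently, so adult CaMKIIα staining cannot tell you which cells are spared.

1. Confirm the exact line in your colony records, because independently made Camk2a drivers can differ.
2. Co-stain control sections for your protein and choline acetyltransferase (ChAT). Record f, the fraction of protein-positive cells that are cholinergic, and also the fraction of cholinergic cells that contain the protein.
3. Cross the driver to a Cre reporter and record r, the fraction of ChAT-positive cells that are labeled. This co-stain matters most, since these cells make up under 2% of striatal neurons and disappear among labeled spiny neurons.
4. Predict the knockout-to-control ratio as 1 − f × r, assuming that other expressing cells are spared and old protein has cleared. If f is near 1 and r near 0.8, about a fifth of the nuclei should remain.
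5. Count positive nuclei per square millimeter in matched sections from both genotypes. Expect 80–90% fewer if expression is largely cholinergic and deletion is efficient, although your locus may recombine more or less readily than the reporter.
6. Count ChAT-positive cells separately. Preserved density indicates deletion in surviving neurons, while a fall suggests cell loss or reduced ChAT expression.

These expectations rest on limited evidence from the rostral dorsal striatum of young mice, so give your own counts priority. If both regions lose the protein, you will need a more selective deletion, such as cortical viral Cre, before calling any phenotype cortical.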